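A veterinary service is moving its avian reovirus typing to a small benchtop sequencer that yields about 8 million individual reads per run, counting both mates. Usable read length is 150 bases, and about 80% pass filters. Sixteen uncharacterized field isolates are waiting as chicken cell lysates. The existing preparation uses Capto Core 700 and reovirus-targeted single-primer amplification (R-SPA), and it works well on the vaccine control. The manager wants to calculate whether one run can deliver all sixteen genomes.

Deplete chicken rRNA before making cDNA, and budget 10% viral reads for these isolates. The reason follows from where the sequenced bases go.

Suppose an isolate receives N reads of usable length L. A fraction q passes filters, and a fraction f of those is viral. Spread over the genome, they give a mean depth of N × L × q × f / 23,500. Segments are covered unevenly, so a mean of 200× is the target for about 30× on each. Rearranging gives:

N = 200 × 23,500 / (L × q × f).

On this instrument, N is about 39,000 / f. Everything therefore turns on f, which is set at the bench.

The resin retains molecules below roughly 700 kDa. Larger host nucleic acids probably travel with the virions, and R-SPA discriminates too weakly to exclude them. For field isolates, f is typically 0.01–0.05, even when a culture-adapted control looks excellent. At 0.02, N is about 2 million, and the run holds only four isolates.

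Destroying host rRNA shrinks the competing template and usually pushes f above 0.5. To achieve this:

1. Give the clarified lysate two resin treatments, and extract RNA from what does not bind.
2. Hybridize DNA probes spanning chicken 18S, 28S and mitochondrial RNAs.
3. Apply RNase H, then DNase I, and purify with beads.
4. Reverse transcribe, amplify by R-SPA, and prepare libraries.

Plaque-purified isolates can be budgeted at f = 0.5, or about 78,000 reads. The cautious value of 0.1 requires about 390,000, so sixteen isolates use 6.3 million reads and leave some margin for pooling error. Because the supporting evidence is slim, measure f first by mapping pilot libraries to host and virus.

The formula predicts only an average. After host filtering and de novo assembly, confirm ten individually well-covered segments adding up to about 23.5 kb. Extra length from divergent, well-supported versions of a segment points to a mixture that may require plaque purification or more reads.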